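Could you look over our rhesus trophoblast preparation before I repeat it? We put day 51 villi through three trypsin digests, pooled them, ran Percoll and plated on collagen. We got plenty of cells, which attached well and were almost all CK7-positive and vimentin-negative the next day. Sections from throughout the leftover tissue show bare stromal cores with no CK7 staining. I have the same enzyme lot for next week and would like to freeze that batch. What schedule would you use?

Keep your three digests. Stopping there loses good cells when mild trypsin has left trophoblasts on the villi, to be released in later rounds. Your leftover cores are already stripped, and the cells you want are in the harvest, so further digestion has nothing useful to recover.

Use the same concentrations and times, add serum to 10% to each supernatant, and pool all three. Run the gradient, wash the cells and freeze them in 10% DMSO. Plate an aliquot for your usual CK7 and vimentin check at 24 hours.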